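When several processes add to one measurement, naming it after one of them makes that process look too large. Chemists meet this when they tag cysteine in cell extracts to measure its free concentration. As the tag uses up free molecules, others emerge from a reversible partnership with pyruvate and get counted as well.

Biologists meet it when weighing single cells at the start of division. Faster mass gain looks like faster manufacture, but some comes with swelling, possibly as absorbed ions. The chemistry is unrelated, yet the accounting error is the same, and it can occur even while protein synthesis really is rising.

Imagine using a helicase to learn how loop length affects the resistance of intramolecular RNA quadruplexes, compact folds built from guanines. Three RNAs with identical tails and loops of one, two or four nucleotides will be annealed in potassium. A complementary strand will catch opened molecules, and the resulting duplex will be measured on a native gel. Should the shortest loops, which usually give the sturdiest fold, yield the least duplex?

Duplex, like tagged cysteine or added mass, accepts contributions from elsewhere. These RNAs may also form quadruplexes between strands, in amounts that depend on sequence, and opening those gives the same product. The sturdiest fold could remain wholly intact while its sample yields abundant duplex. Its resistance would be underrated, and the order might even reverse, although that depends on the enzyme.

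Inspect each RNA separately, therefore. Measure the fast intramolecular band, the duplex and any slow intermolecular band as proportions of the whole lane. Compare loop lengths by how much of the starting intramolecular proportion disappears, alongside controls lacking enzyme. Rely on duplex only for an RNA whose intermolecular band is negligible throughout.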